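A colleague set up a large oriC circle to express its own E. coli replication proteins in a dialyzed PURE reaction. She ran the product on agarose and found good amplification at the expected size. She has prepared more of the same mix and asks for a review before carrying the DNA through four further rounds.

Most people would reach for droplets, expecting small circles to exploit the shared proteins and take over. Her unchanged mix does risk that, but those circles probably arise through breakage and religation, so prevention can suffice. She should restart from clean stock with 8% (w/v) dextran 200,000 in both reaction and outer buffer every round. She should track full-length yield and smaller bands beside a dextran-free series for at least three rounds, then sequence. Evidence covers only short series, so longer ones may still require compartments.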